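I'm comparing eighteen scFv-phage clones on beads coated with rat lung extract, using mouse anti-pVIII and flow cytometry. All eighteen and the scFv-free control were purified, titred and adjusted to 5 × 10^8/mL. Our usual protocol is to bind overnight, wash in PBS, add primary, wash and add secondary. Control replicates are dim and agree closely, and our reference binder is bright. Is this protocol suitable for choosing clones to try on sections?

Yes, go ahead with your usual washes. Washing before anti-pVIII becomes a concern when supernatants contain unknown and widely differing amounts of phage. High producers then leave more particles stuck nonspecifically and can be mistaken for binders. In that setting, keeping free phage present during staining can level the background.

Your clones and control are all at the same measured concentration, so none can look brighter just because its culture produced more phage. Your controls also show that the assay separates binding from background at that concentration.

Run the eighteen clones in replicate, with the scFv-free control and reference binder on the same plate. Bind overnight, wash, stain with primary, wash again and apply secondary, keeping bead amounts and antibody concentrations identical throughout. Record the geometric mean of 10,000 events per well and divide by the average for the matched control. A ratio of two is a reasonable, if arbitrary, threshold.

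Take the clones that pass consistently to lung sections. Avoid treating their order as an affinity ranking, since antigen abundance and scFv display also affect brightness.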